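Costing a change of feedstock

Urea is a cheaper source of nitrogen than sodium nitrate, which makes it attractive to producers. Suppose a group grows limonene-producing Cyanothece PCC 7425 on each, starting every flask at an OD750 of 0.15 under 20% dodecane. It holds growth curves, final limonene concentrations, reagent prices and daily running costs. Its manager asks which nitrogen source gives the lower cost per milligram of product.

Dividing costs by these yields may unfairly penalize urea. Dodecane barely affects this strain on nitrate but inhibits dilute urea cultures, costing more limonene than early trapping saves. Establish a suitable procedure for each medium before pricing it.

Grow triplicates with immediate overlay, overlay at 72 hours, and no overlay in both media, supplying 2 mM nitrate per 1 mM urea. Divide each overlaid culture's growth by its overlay-free control's growth to reveal inhibition. If the delayed cultures still suffer, try waiting longer or inoculating more densely.

Calculate recovered mass as overlay concentration times remaining overlay volume, plus everything removed in samples. For each medium, select the timing with the greatest mass per culture volume. Then divide the full batch cost by the mass that batch recovers.

Even with delayed addition, budget for no more than about half the nitrate yield. A urea batch would then have to cost half as much, or less, to compete. The benefit of waiting rests on limited evidence, so use your own measured yields in the final costing.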